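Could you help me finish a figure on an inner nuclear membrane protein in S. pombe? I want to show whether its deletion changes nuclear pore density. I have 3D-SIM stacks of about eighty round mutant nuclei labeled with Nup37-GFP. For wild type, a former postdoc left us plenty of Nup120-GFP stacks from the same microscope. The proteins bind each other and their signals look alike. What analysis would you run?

The figure first needs another strain, a wild type carrying Nup37-GFP. Even equally bright binding partners can give consistently different spot counts. With your current files, a marker offset could pass for a phenotype or conceal one, and adding nuclei would not separate the two.

**Start with the baseline.** Image the new wild type next to the Nup120-GFP strain in independent replicates. These offsets are unexplained and only lightly replicated, so you must measure yours. A lower count would not by itself mean that either tag is defective.

**Collect paired data.** Put mutant and wild-type Nup37-GFP cells in every session, because counts also move between replicates. Choose one cell cycle stage, since pores accumulate during interphase.

**Find the spots.** Log the brightest voxel, exclude a spheroid around it, and search again, ending at 25% of the maximum for that nucleus. Use 320 nm laterally and 625 nm axially as the initial mask dimensions. Review overlays before committing to one set of parameters.

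**Account for size.** Build a convex hull from the coordinates, omitting up to a tenth of the points if a greater fraction then sits on the hull. Divide the count by its area. This suits your round nuclei but would misrepresent lobed ones.

**Plot ratios.** Divide each nucleus's density by that session's wild-type Nup37-GFP mean, and show every replicate. For confirmation, repeat with Nup120-GFP in both genotypes and see whether the ratios agree.

**Estimate missed pores.** Simulate known pore numbers under your blur and noise, run the same detection, and divide your counts by the proportion found. Expect merging to cost roughly 10–30% at 4–7 randomly scattered pores per square micrometer, and more if they cluster. The corrected number remains a Nup37-GFP estimate and should be described that way.

**Check the interpretation.** Compare background-subtracted total nuclear fluorescence per surface area in the unreconstructed data. If only the spot count drops, consider clustering. A two-color strain, with spots paired within 250 nm, can show whether Nup37 and Nup120 mark the same pores.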